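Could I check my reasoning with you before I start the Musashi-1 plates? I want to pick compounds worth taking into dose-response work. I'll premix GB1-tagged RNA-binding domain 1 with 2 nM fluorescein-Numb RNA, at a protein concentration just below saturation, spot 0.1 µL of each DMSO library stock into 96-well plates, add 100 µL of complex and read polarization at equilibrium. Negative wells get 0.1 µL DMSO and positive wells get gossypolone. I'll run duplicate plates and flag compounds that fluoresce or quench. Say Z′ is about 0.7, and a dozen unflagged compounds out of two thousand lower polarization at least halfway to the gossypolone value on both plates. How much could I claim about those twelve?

Polarization is high when the RNA tumbles slowly with protein attached and falls as it is released, so a drop without a fluorescence artefact means less complex. Could the DMSO be doing that? Well, 0.1 µL in 100 µL is only 0.1%, far below the few percent these assays usually tolerate, and your negative wells have the same amount, so it can't single out twelve compounds. With Z′ around 0.7, a halfway shift on both plates is also well beyond noise. I'd call them reproducible primary hits that reduce binding of Musashi-1 domain 1 to Numb RNA in this assay, with potency, selectivity and mechanism still to be determined. Take all twelve into dose-response.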